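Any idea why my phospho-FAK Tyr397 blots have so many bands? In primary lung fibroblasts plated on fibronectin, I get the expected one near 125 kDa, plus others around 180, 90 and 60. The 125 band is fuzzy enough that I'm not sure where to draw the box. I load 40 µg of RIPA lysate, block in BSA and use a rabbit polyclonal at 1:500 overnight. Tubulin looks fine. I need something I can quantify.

Most likely the polyclonal is picking up other phosphotyrosine proteins, helped by a heavy load and concentrated primary. The 180 and 60 kDa bands could be a growth factor receptor and Src-family kinases, while phosphorylated p130Cas could be blurring your FAK band. The 90 may be a calpain fragment of FAK.

For the next blot, I'd make these changes:

- Load 10 and 20 µg, and compare 1:1,000 with 1:2,500 primary in 5% BSA/TBST.
- Lyse on ice with fresh protease inhibitors, 1 mM activated vanadate and 2 mM EGTA to limit cleavage and dephosphorylation.
- Use a 7.5% gel and run it until 50 kDa is near the bottom, then wet-transfer.

Include cells treated with a FAK inhibitor, such as 1 to 10 µM PF-573228 for an hour, and probe for total FAK, ideally in a second fluorescence channel. The real band should overlay total FAK and fade with inhibitor. If the 90 does both, it is probably a fragment, though you may need an N-terminal FAK antibody to see it.

Use the total FAK band to position an identical box in each lane, subtract local background, and report phospho over total from unsaturated images. Well-separated extra bands won't affect that measurement. If 125 remains fuzzy, switch to a rabbit monoclonal, or immunoprecipitate FAK before blotting for pTyr397.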